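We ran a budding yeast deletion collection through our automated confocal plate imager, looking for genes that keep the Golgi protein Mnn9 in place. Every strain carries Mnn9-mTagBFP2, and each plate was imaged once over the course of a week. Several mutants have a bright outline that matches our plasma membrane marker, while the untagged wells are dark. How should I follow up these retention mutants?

Your hits all rest on mTagBFP2, imaged once. Many yeast fusions to it show false plasma membrane signal in some runs, although how often is unknown. Dark untagged wells exclude only autofluorescence, and your marker confirms only position.

Rebuild the hits and the parent strain with GFP, preserving promoter, linker, terminus and copy number. Put both versions on the same plate on at least three days, and score the fraction of outlined cells per day. Keep mutants whose outlines reproducibly exceed the parent's in green too. Report outlines confined to blue as probable tag artifacts.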